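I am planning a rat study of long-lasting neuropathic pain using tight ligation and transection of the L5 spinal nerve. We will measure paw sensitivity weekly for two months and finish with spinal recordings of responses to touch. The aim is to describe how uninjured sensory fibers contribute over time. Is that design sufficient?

You also need to establish whether L5 stays disconnected. It can grow around the ligature, conduct from the sciatic nerve by two weeks and reach the paw by three to four. First-week paw tests should reflect spared fibers. From about week three, report that regenerated fibers may contribute too, because withdrawal thresholds cannot separate them.

The most useful addition comes at the final recording:

1. Examine the ligature's ventral surface under a dissecting microscope for a translucent or white strand, even if the knot is secure.
2. Record responses to touch, free the stump, sever it and all regrowth at the original injury, and record again.
3. Finish by stimulating the sciatic nerve while sampling most of the L5 dorsal root in centrally cut filaments 30–50 µm thick. None should respond.

The remaining touch responses belong to spared fibers. Interpret their size cautiously, since re-cutting also removes most spontaneous L5 activity and could change spinal excitability. Regrowth may depend on surgical technique, so check your own animals.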